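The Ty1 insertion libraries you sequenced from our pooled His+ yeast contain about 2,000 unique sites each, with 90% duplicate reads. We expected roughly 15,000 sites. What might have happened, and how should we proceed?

Most likely, the pools held fewer independent insertions than the colony counts suggested, or complexity was lost during library preparation. At 90% duplication, deeper sequencing will add little.

1. The His+ cells may have been siblings. Early events and fast growers take over liquid cultures, leaving a few dominant sites. The fix is many separate inductions, selected directly on plates and pooled without outgrowth.
2. Too few junctions may have reached PCR, through low input or poor ligation. We would rebuild from about 1 µg of DNA, with fresh adapters carrying molecular identifiers, parallel reactions and minimal cycles.
3. The analysis may be undercounting. Ty1 favors repetitive regions upstream of tRNA genes and reuses positions, so we should check losses from mapping filters and merging nearby sites.

We would recheck the analysis first, since that needs no material, then prepare two new libraries from one pool. Recovering the same 2,000 sites points to the pool, whereas different or many more sites point to preparation.

Please send your colony counts, growth history and remaining DNA or frozen cells. If new pools are needed, aim for 30,000 to 50,000 colonies each, because some His+ events share sites or arise by cDNA recombination.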